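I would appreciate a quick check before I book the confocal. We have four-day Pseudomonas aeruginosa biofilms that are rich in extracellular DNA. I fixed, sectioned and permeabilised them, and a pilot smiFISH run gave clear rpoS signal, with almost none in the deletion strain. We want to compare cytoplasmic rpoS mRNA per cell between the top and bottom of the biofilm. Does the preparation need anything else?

Your target is inside the cells, so your usual preparation is appropriate. Partial DNase I digestion is needed when a transcript is bound to extracellular DNA fibres, which shield it from probes. Cytoplasmic rpoS mRNA is not bound to those fibres, and permeabilisation already gives access to it.

Go ahead without digestion. Hybridise as in the pilot, keep the imaging settings constant, segment the cells and subtract the deletion strain's background at matching depths. Then compare signal per cell between layers, treating each independent biofilm as a replicate.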